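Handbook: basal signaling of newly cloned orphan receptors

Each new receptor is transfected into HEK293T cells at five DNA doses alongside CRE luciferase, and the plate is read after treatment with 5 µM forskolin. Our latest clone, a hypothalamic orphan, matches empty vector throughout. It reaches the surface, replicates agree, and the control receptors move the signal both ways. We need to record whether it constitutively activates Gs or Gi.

1. Record "no net change at 5 µM forskolin." Gs stimulation and Gi inhibition can cancel at every DNA dose, even with good controls and reporter headroom.
2. Run a forskolin dose-response, because cell lines differ in background activity.
3. Repeat the titration at zero, submaximal and high forskolin, initially 0, 5 and 50 µM. This matters most, since low background favors Gs detection and high background favors Gi. A reversal suggests both.
4. Divide receptor luminescence by vector luminescence, matching line, total DNA and treatment, because each affects the baseline.
5. Add pertussis toxin at submaximal forskolin to uncouple Gi/o (Gz is spared). An upward shift supports Gi/o, and a dose-dependent rise above vector indicates Gs.
6. Compare Gαs/olf knockout and parental cells, since removing stimulation can expose Gi suppression. If the forskolin window collapses, restore it with C-terminally truncated Gαs, which receptors cannot engage.
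7. Verify both interventions with known constitutive receptors, and confirm by G-protein dissociation BRET, which bypasses transcription.
8. Enter "no detectable constitutive Gs or Gi activity" only if everything stays flat and the controls work.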